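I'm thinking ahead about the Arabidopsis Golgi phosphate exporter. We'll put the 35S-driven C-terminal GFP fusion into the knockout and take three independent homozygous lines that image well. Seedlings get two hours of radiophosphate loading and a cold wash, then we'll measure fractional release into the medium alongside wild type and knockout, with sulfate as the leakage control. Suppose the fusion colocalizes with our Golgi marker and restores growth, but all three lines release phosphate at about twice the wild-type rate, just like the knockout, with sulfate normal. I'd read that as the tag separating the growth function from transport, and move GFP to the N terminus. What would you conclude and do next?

During the two hours of loading, a labelled phosphate ion enters a root cell and may be built into a nucleotide sugar, carried into the Golgi and liberated after glycosylation. The exporter presumably returns it to the cytosol. In the knockout it stays in the lumen and leaves by secretion, which would explain the doubled release.

In a fusion line, the same ion meets a transporter driven by 35S in a plant chosen for imaging well, so probably present far above its native level. Surplus Golgi membrane protein can travel onward to the plasma membrane, where an active transporter could let cytosolic phosphate out once the seedling warms after the wash. A small fraction spread over that surface would be easy to miss beside bright Golgi puncta. Excess activity within the secretory pathway could also disturb phosphate distribution. Either way, a fully functional fusion might restore growth while raising release.

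Normal sulfate release argues against general leakiness or damage from the cold wash, but phosphate-selective transport would leave sulfate untouched. Three independent lines make an insertion-site accident unlikely, yet all share the promoter and the selection for brightness. Their match to the knockout rate gives some support to an inactive fusion, although one release value cannot distinguish too little transport from too much. Restored growth, moreover, is most simply explained by a protein that still transports.

The result therefore would not establish that the tag separates growth from transport. Moving GFP to the N terminus under 35S would take months, retain the possible dosage problem and add a risk of mistargeting.

The next step is to express the same C-terminal fusion from the native promoter in the knockout, alongside an otherwise identical untagged construct, choosing lines for near-native transcript levels. If both restore wild-type release, 35S expression was responsible and the tag can stay. If neither does, the tag is not implicated, and the link between the gene and the release phenotype needs revisiting. GFP should move only if the untagged protein corrects release and the fusion fails.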